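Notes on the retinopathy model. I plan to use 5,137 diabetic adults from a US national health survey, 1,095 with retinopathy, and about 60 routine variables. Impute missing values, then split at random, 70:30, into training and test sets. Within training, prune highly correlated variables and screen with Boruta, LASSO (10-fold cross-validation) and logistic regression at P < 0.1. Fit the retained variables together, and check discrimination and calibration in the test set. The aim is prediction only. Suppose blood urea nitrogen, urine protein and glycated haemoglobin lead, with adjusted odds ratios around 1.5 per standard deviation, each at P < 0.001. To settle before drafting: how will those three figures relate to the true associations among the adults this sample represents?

The three odds ratios should be close to the true adjusted associations, within ordinary sampling error and with negligible inflation from selection. Each will have a 95% confidence interval of roughly 1.35 to 1.65.

Since I am choosing variables and estimating their effects in the same training set, could these three simply be the lucky winners of one split? That happens when a predictor sits near the selection threshold. It gets through only in samples where noise favours it, so its estimate is too large and it often disappears next time.

These three are far from that position. The training set will hold about 3,600 people, around 770 with retinopathy. That gives a standard error of roughly 0.04 for a log odds ratio per standard deviation, or perhaps 0.05 after allowing for correlation with other predictors. An odds ratio of 1.5 is 0.41 on the log scale, about eight standard errors from zero. The best of 60 useless variables would typically reach only two or three, and the P < 0.1 screen requires about 1.6. Predictors this strong would be retained in almost any comparable sample, so selection has almost no opportunity to favour overestimates. They also make biological sense, since sustained hyperglycaemia damages small vessels in both the retina and the kidney.

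Another split could change their order, because their effects are similar, and could swap some weak predictors at the bottom of the list. Neither would alter the main finding.

In the draft I will report all three with their confidence intervals, as about 50% higher odds of retinopathy per standard deviation with the other retained variables held constant. I will present them as jointly leading predictors, and use the test set's discrimination and calibration to describe how well the full model predicts.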